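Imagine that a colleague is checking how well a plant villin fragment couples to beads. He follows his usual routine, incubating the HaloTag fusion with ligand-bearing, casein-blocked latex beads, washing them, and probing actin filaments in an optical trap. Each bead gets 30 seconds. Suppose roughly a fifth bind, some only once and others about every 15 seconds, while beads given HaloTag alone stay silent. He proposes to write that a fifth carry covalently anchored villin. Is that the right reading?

A rupture in a force trace shows that a link broke, but it does not show which link, or how the protein was held on the bead. Covalent chemistry does not prevent adsorption. BSA-coated silica exposed to HaloTag ezrin can bind actin once with no coupling ligand present. That was observed in passing and remains unexplained, so for villin on latex it is a possibility he needs to test.

His silent control does not settle the matter. The tag alone lacks the actin-binding fragment, so it cannot show whether active villin clings to the coating. His scans are also too brief to interpret the single events, since an anchored molecule could easily bind only once in two average intervals.

He should first prepare beads with and without ligand side by side. Both sets must get the same casein block, the same incubation with the full villin fusion, and the same washes. This comparison matters more than any later filtering.

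Next he should examine about 50 to 100 of each, excluding none. After a bead's first event, he should continue for about ten usual intervals, or roughly 150 seconds here. He should list one-time binders separately and calculate the active fraction with and without them.

If the ligand-free beads give lone events while coupled beads keep rebinding, he can reasonably count only beads with two or more events, though this is not known to make the count more accurate. If ligand-free beads also rebind, that rule offers no protection, and he should first try improving the washing or blocking. If lone events are frequent only on coupled beads, he should look into slow rebinding or damage from pulling before dropping them. If ligand-free beads are silent and lone events become rare with longer scans, ordinary counting stands, with an upper bound on background.

Until he has that comparison, he should report only that a fifth of the beads bound actin.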